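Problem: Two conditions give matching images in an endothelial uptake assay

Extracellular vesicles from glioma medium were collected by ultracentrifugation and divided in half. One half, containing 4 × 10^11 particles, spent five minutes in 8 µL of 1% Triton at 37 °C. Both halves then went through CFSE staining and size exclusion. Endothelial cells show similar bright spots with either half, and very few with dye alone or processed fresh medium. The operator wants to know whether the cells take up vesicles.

Most people first replace the Triton or repeat the column, assuming a handling error. Yet a correctly performed experiment can give this result. Brief detergent exposure may spare some vesicles, and protein aggregates, whether already present or created by lysis, also bind CFSE. Another size separation can collect the same objects again. Establish what is in the treated tube before calling it a negative.

1. Inspect both eluates using particle counting, fluorometry, and electron microscopy. This matters most. Intact bilayers after treatment call for stronger lysis. Fluorescent particles lacking bilayers suggest aggregates and warrant further purification, for example on a density gradient.

2. Check the detergent supply. For 100 nm vesicles, the detergent-to-lipid ratio is roughly 10^11 times the microliters of 1% Triton, divided by the number of particles. Here it is only two. Pilot more volume and more time, then inspect the eluates again.

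3. Keep the dye and fresh-medium wells, and add plain buffer. They reveal dye carryover, serum particles, and autofluorescence, respectively. None contains aggregates shed by glioma cells.

4. Begin with equal amounts of pellet and apply the same volume of each eluate. Include serial dilutions of untreated material to show that a substantial decrease would register.

5. Quantify the area brighter than a cutoff taken from the blanks, leaving out large autofluorescent debris. The percentage remaining is 100 × (treated − dye-only) / (untreated − dye-only). Obtain its confidence interval from separate preparations, since lack of significance does not exclude a partial decline.

If little remains, the source is probably detergent-sensitive. If most remains, vesicle uptake has been neither established nor refuted, and the result should be recorded as cell-associated CFSE-labeled material. Published support is thin, the dominant cause is unknown, and these remedies have not been validated. Confirm any improvement in your own preparation.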